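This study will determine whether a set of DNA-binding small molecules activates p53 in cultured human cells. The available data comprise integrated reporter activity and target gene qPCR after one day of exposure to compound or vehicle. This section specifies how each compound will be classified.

The natural first choice is to accept compounds that raise both readouts. However, nucleosome-destabilizing intercalators can raise reporter activity without p53, and at least one raises target transcripts likewise. We will therefore collect both measurements in matched wild-type and knockout cells. Bleomycin, which cleaves DNA without evicting histones, must activate the reporter only in wild-type cells. Responses abolished by knockout will be classified as p53-dependent, and persistent ones as having a p53-independent component. Since findings elsewhere are inconsistent, analysts should verify the effect in each line used.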